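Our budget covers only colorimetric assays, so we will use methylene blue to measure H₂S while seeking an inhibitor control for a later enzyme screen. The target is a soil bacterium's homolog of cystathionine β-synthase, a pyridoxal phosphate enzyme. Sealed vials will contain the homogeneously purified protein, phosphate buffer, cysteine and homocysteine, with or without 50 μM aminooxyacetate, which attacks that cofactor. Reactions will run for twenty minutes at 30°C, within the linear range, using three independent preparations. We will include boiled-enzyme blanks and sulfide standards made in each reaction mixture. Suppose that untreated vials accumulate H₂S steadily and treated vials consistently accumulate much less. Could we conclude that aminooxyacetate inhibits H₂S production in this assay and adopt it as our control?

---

Less blue colour could mean either less H₂S or poorer colour development, so I first consider whether aminooxyacetate could fool the readout. Methylene blue forms when sulfide reacts with an aromatic diamine and ferric iron in strong acid, and reducing compounds, including cysteine and homocysteine, can weaken that reaction. But the thiols are supplied equally to both sets of vials, and the standards are made in each reaction mixture. Any effect of the inhibitor on colour yield would appear in its own calibration and be accounted for.

Could the compound remove sulfide after it forms? Its aminooxy group reacts with carbonyls, making an oxime with pyridoxal phosphate, and offers no obvious route to trapping sulfide in mild phosphate buffer. The matched standards would also reflect any rapid loss. At 50 μM it should barely shift the buffered pH, so the balance between dissolved sulfide and headspace gas should be the same in both sets of sealed vials.

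Next I wonder whether the H₂S might come from something other than the target. Boiled-enzyme blanks account for chemical release from the substrates, and a homogeneous protein leaves little room for a second enzyme. Aminooxyacetate inhibits many pyridoxal phosphate enzymes, which would complicate attribution in cells or extracts, but a control for a purified-enzyme screen does not need to be selective. There is also no coupling enzyme for it to inhibit.

Finally, twenty minutes within the linear range means substrate exhaustion is not distorting the comparison, and a large, consistent decrease across three independent preparations is hard to attribute to pipetting or one poor batch. The result would also fit the compound's chemistry, since capturing the cofactor prevents it from binding the amino acid substrate.

Yes, I am confident that this outcome would show that aminooxyacetate inhibits H₂S production in this assay. Go ahead as planned and adopt it as the inhibitor control.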